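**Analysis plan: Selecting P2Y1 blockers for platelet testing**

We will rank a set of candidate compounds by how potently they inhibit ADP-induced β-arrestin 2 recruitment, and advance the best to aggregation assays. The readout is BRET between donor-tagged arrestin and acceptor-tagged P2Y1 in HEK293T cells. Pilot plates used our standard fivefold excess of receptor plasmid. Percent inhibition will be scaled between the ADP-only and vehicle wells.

**Prerequisite.** Ranking will wait until receptor expression has been set. Abundant P2Y1 recruits arrestin constitutively, which can shrink the ADP-minus-vehicle denominator to nearly zero. Percent inhibition would then be unstable, and inverse agonists could score far beyond 100%.

**Setting expression.** With arrestin plasmid fixed at 100 ng per six-well culture, we will screen seven receptor amounts spaced logarithmically from 1 to 1,000 ng, balanced with empty vector. This range is exploratory. Each culture will supply wells for 15-minute treatments with vehicle, 10 µM ADP and 10 µM MRS2500, the reference inverse agonist.

**Decision rule.** Let B be acceptor emission divided by donor emission. Levels with vehicle B well above donor-only B, a marked MRS2500 decrease and little ADP increase contain too much receptor. We will adopt the level that reproducibly maximises B(ADP) − B(vehicle), provided donor luminescence is stable across the series.

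**Ranking.** At that level and one fixed submaximal ADP concentration, inhibition equals 100 × [B(ADP) − B(ADP + compound)]/[B(ADP) − B(vehicle)]. Candidates will be ordered by fitted IC50. Inverse agonism will be assessed separately at high expression.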